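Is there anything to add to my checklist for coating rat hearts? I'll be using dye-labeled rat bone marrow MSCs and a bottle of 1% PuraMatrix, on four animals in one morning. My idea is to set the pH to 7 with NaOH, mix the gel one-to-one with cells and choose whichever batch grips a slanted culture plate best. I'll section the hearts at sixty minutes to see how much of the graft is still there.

I would change the pH step, the stock and the way you judge a batch.

Most importantly, don't neutralize. NaOH-treated PuraMatrix increases cell death within ten minutes. That is known for rat fetal membrane MSCs, and you shouldn't assume marrow cells escape it. You also have no need to risk it, because marrow MSCs survive an hour in unneutralized 0.8–1.0% gel as well as in saline, even at pH 4–5, and they work for coating rat hearts.

You might be tempted to rescue the neutral gel by sonicating and centrifuging it. That version keeps cells alive at ten minutes and would pass your slanted plate test, yet hardly any remains on a beating heart after an hour. Plate grip therefore can't choose your batch. With acidic gel, expect nearly all the cells to be there at sixty minutes.

Your bottle is also too dilute. Mixing it one-to-one gives 0.5% at best, and weak gels run. Get 2.5% stock, but don't overshoot, because a final 1.2% or more costs viability within ten minutes.

Here is what to do for each animal:

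1. Sonicate the acidic stock so that it pipettes more easily.
2. Put 26 µL in a tube. That comes from 80 µL final volume × 0.8% target ÷ 2.5% stock.
3. Mix in 14 µL of 57% (w/v) sucrose, for 10% at the end.
4. In a second tube, suspend about a million cells in 40 µL Hanks' balanced salt solution.
5. Wait until the heart is exposed, then combine the tubes by gentle pipetting. The salt sets gelation going.
6. Lay the mixture over the target area drop by drop, without delay.

Order the 2.5% stock, cross NaOH off the checklist, and make four separate mixtures, each when its rat is ready.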